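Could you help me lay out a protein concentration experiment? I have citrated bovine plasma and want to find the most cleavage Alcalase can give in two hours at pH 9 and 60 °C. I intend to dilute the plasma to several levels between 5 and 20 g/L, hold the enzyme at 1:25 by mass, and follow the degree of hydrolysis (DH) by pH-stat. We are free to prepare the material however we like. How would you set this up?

Put a dialysis step ahead of your dilutions. Straight from the container, this plasma falls roughly a third short of the DH that dialysed plasma reaches, even at 5 g/L. At 20 g/L the gap widens to about half. Your series would level off at its dilute end, and you would mistake that plateau for the enzyme's limit.

Here is the order I would work in.

1. Seal the plasma in cellulose tubing with a 14 kDa cutoff and immerse it in distilled water.
2. Keep replacing the water until conductivity drops under 1 µS/cm.
3. Assay the recovered protein, since its concentration can shift in the tubing.
4. Make your loadings from that fresh figure, and divide each vessel's protein mass by 25 to get its enzyme dose.
5. Run the digests as you planned, expecting close to 20% DH throughout.

A desalting column may tempt you, but it is unsettled whether the benefit comes from losing salts or from some change in the proteins. Allow time for the full dialysis.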